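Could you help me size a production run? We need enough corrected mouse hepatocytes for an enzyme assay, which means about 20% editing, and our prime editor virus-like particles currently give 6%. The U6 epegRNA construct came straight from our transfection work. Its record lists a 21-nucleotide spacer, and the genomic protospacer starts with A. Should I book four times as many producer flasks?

Your percentage reflects what a single delivery of preloaded editors achieves before they decay. Guide is usually scarce, and your 21st nucleotide, presumably a G added for U6, probably hampers its loading. Some targets lose around three- to fivefold this way, so postpone the booking. First confirm that G on the map. Next, build two 20-mers, one starting with the natural A and one with G replacing it. Because supporting evidence is limited, titrate both against your present construct at equal particle numbers. Size the run from the best dose curve.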